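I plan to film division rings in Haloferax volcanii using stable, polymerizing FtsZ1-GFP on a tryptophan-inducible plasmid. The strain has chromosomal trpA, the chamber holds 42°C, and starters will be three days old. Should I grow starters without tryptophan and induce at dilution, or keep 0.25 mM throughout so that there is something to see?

Starvation is the obvious worry, but trpA lets your cells make their own tryptophan.

I would question the assumption that an unstimulated switch gives nothing. Disabled responses often keep some activity, which abundance or sensitive detection exposes. A plant receptor redesigned for another chemical still responds weakly to high doses of its old hormone, probably through leftover affinity.

Your promoter leaks in stationary phase, and assembly probably makes that little protein visible. Inducing throughout just to secure a signal risks filming artefacts.

Choose the first option. Both starters can show foci equally often, but uninduced spots are multiple, small and about tenfold dimmer. They give way to rings around 6 hours after dilution and vanish by 12. Continuous induction gives single, bright, lingering foci, probably aggregates. Titrate from 0 to 0.25 mM at dilution, film after 12 to 18 hours, and lower the dose if bright foci remain.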